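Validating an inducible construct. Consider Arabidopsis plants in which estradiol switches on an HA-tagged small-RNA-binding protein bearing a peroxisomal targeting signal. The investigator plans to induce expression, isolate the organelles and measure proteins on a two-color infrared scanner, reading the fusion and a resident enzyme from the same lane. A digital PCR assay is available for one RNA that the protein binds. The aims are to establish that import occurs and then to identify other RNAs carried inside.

The notable detail is that an HA-tagged protein must share a lane, and therefore a load, with a resident enzyme. Such a fusion can deliver RNA efficiently and be abundant in total extract while remaining barely detectable in peroxisomes. Even an antibody against the protein itself may give little signal. Its abundance reflects survival and retention as well as import, so a low ratio between channels cannot establish failure. Tag-promoted degradation or export is possible but unproven. The evidence is narrow, and each fusion needs testing.

1. Prepare matched lines with and without an exposed signal at the extreme C-terminus, and induce them identically. Include an untagged version if you have an antibody against the protein. Otherwise, keep the tag minimal.
2. Purify peroxisomes in parallel from about 20 grams of fresh, never frozen, leaves per sample. Recover both RNA and protein, and save total extract.
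3. Blot separately for the fusion and a marker such as hydroxypyruvate reductase. Load more peroxisomal protein for the fusion, set the amount with a loading series, and report the difference.
4. Decide on import from the known RNA. Across biological replicates, it should accumulate in peroxisomes only when the signal is present. Verify that both total extracts contain it and that marker recovery is comparable.
5. Keep a line that passes this test, even if its band is faint. If neither cargo nor fusion appears, import remains unproven, and the C-terminus may be buried.
6. Compare the peroxisomal RNAs with an immunoprecipitate of the identically tagged, untargeted protein. The organelles may reveal additional partners, probably because cargo accumulates and stays enclosed after release. Use immunoblots or mass spectrometry to check for other RNA-binding proteins that could have carried them in.

Cargo levels measure neither affinity nor the fraction of fusion imported. The approach is established only for small RNAs, requires cargo that survives inside, and suits cytoplasmic proteins best.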